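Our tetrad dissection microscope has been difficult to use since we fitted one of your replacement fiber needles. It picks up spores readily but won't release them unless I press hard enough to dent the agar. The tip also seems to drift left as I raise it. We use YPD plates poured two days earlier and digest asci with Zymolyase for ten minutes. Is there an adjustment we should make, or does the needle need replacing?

Try reseating the needle before replacing it. Poor release together with sideways drift most likely means it is tilted or loose, so only one edge touches the agar.

- Check the mounting first. Raise the needle without a plate in place. If it drifts, tighten the holder and check the manipulator for play. If it only slides on contact with agar, the fiber is probably tilted and flexing. Set it vertical, checking from the front and side.
- Next, inspect the tip and touch it to clean agar. A level, flat face makes an even, circular meniscus. A crescent or ragged outline that persists after alignment suggests a slanted or chipped end.
- If the face is flat but sticky, dip it in water, then 70% ethanol, and let it dry.
- If release is still poor, try another batch of plates, since transfer depends on surface moisture. Two-day-old YPD and a ten-minute digestion are reasonable, and neither explains the drift.

To release a spore, touch down until the meniscus just forms, then tap the stage or bench lightly as you withdraw.

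Replace the needle if the face is damaged or slanted, or the fiber moves in its mount. A photo of the tip through the eyepiece will help with a replacement request.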